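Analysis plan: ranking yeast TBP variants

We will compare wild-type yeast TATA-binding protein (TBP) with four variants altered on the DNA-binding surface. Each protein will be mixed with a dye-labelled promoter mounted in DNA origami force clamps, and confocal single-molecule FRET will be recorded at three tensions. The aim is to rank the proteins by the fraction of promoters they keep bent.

The customary analysis scores every protein-induced population as bending, but a protein-free reference cannot show whether a population also requires the carrier. Human TBP on origami clamps produces additional density at E ≈ 0.4–0.5 that is missing from free duplexes with protein. Yeast TBP may do likewise, so we take the human treatment as our starting point and test it.

Each protein will first be measured on the same labelled promoter without origami, alongside a duplex blank. A middle peak found there will be retained, since a variant could bend DNA less sharply.

Normalised clamp histograms will receive one Gaussian without protein, and unbent, bent and middle Gaussians where protein adds origami-dependent density. Using well-resolved conditions from weak to strong bending, we will compare fits that omit, fix and free the middle area. If the free area is constant within replicate error across proteins and tensions, we will fix it as a nuisance term. Otherwise it will stay free.

Proteins will be ranked by bent/(bent + unbent) area, and we will claim only differences that persist across the fits.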